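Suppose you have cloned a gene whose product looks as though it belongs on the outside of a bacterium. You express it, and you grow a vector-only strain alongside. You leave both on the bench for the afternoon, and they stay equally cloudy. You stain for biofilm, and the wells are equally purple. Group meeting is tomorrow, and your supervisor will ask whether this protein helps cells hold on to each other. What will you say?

You can say that it did not promote aggregation of suspended cells under those conditions. Then add that you haven't tested cells that were pushed together. Think about what your tube demanded. Cells had to collide, stay attached and build something big enough to sink. Your plate demanded that they cling to plastic. A protein that works only between tightly packed neighbours could fail both tasks.

So supply the contact yourself, and watch the cells leave. Take late-exponential cultures and dilute them with growth medium to an OD600 of 0.5. Put five millilitres into identical fifteen-millilitre tubes. Spin for five minutes at four degrees Celsius and roughly 3,200 g.

Now your hands will want to pour off the liquid and reach for the vortex. Don't do either! That intact pellet is your experiment.

Lay the tubes on a roller at room temperature, at 33 revolutions per minute. Take three 100-microlitre samples from the top at zero, 30, 45, 60, 90 and 120 minutes, and read their OD. As cells escape, it climbs. At the end, break up whatever remains and compare totals, so that growth or lysis doesn't fool you. Do all this independently at least three times, with four-hour standing tubes alongside.

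For each curve, average neighbouring readings, multiply by the time between them, and sum. A stubborn pellet gives a small area. Compare areas by one-way ANOVA and Tukey's test, counting each experiment once.

Nobody yet knows how often settling misses cohesion, and these settings are only a start. Adjust them until your control comes apart over several readings. To claim no effect, show that the protein reaches the surface and that your confidence interval for the difference sits within limits you picked beforehand. And if release is slower? That suggests stronger associations, though packing and the tube wall could contribute. Bond strength, direct binding and natural function each need other experiments.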